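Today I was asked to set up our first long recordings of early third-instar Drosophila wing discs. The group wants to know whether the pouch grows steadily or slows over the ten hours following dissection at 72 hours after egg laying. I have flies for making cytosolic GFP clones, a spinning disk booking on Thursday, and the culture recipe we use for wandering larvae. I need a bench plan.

The usual move would be to reuse our low-ecdysone recipe unchanged, but it suits older discs, and young ones may slow in it without visible damage. I could create the very slowdown I am looking for. Extracellular adenosine can inhibit proliferation, and larvae clear it enzymatically, so my key addition is adenosine deaminase (ADA).

1. I will induce sparse clones 12 hours before dissecting.
2. I will buffer 47 ml of Grace's medium with 5 mM Bis-Tris, bring it to pH 6.6–6.7 and filter it, then add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
3. On Thursday, I will add 20-hydroxyecdysone to 20 nM and halve the batch. One 25 ml portion gets ADA at 8.3 ng/ml, or 20.75 µl of a fresh 10 µg/ml dilution. The other gets vehicle. Neither gets methoprene, which was reportedly unhelpful.
4. I will dissect siblings into the two media and mount them beneath porous polycarbonate membranes on roughly 50 µm spacers. Some will remain unimaged so that I can recognise phototoxicity.
5. I will take stacks with 1 µm steps every 10 minutes at 22 °C.
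6. Since the tissue bends and thickens, I will segment volumes, average three consecutive frames per hourly value, and plot ln(V₂/V₁)/(t₂ − t₁) for each hour. Healthy clones should double in very roughly eight to eleven hours.
7. I will compare late growth and mitoses between the media.

If only the vehicle discs level off, the plateau depends on culture conditions. If both groups do, I will investigate oxygen, compression and insulin signalling before proposing a developmental limit.

The case for ADA is qualitative, and a rescue would not prove the mechanism. I will note the specific activity and serum lot, titrate if necessary, and run a pilot before going past 12 hours or up to 25 °C.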